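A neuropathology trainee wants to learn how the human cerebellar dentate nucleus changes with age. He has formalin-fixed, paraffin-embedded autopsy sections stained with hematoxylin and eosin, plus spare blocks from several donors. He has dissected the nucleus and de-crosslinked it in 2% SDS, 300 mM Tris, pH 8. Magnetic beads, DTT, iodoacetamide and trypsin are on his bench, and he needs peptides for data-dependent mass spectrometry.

**1. Most people would reach for DTT and iodoacetamide next. Why should he wait?**

In crude H&E extracts, that treatment can cut peptide output by up to about 80%, even with bead washes afterwards. Suspicion falls on eosin, but the chemistry is unsettled.

**2. What sequence preserves his yield?**

He should begin with SP3 clean-up, shaking the cleared extract for 10 minutes with 200 µg of beads and 2.5 volumes of acetonitrile. Two rinses with 70% ethanol and one with acetonitrile follow. Only after resuspension in 80 µL of 50 mM ammonium bicarbonate do the proteins receive 10 mM DTT (50 °C, 45 minutes) and then 20 mM iodoacetamide (22 °C, 45 minutes, protected from light). He then digests them and cleans the peptides.

**3. Given the sparse evidence, how can he verify the benefit?**

Using the spare blocks first, he should test each sequence on equal amounts of stained and unstained tissue and measure peptides by fluorescence. The stained-to-unstained ratio should be near one when clean-up comes first. Counting proteins is misleading, because equal peptide loads give similar identifications.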